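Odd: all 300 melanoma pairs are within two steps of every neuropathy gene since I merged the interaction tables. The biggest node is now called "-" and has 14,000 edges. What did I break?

Your merge almost certainly treated "-", a placeholder for a missing gene symbol, as a real gene. All those unnamed interactors collapsed into one hub, putting any two of its neighbors within two steps.

Reimport the tables with "-" and empty strings treated as missing. Recover symbols from Entrez or UniProt IDs where possible, drop rows still missing either endpoint, and rebuild without duplicate edges or self-loops. Check the 20 highest-degree nodes for other placeholders, such as "NA" or "nan".

Then rerun all 300 pairs and their random backgrounds, clearing any cached distances first. The distances should spread out, though two or three steps is common in interactomes. If they remain compressed, compare with the premerge network and try excluding promiscuous hubs such as UBC.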